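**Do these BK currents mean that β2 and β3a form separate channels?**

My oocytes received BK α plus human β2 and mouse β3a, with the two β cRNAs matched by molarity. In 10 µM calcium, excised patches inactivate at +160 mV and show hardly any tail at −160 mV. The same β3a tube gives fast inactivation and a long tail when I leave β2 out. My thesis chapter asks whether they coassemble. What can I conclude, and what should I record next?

Injected ratios are not effective ratios for this pair, because human β2 outcompetes mouse β3a by roughly fourfold or more in oocytes. Nobody has established why, but your β2-like traces are expected and cannot settle assembly.

Keep β2 about equimolar with α and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, using cRNAs made together and one oocyte batch. Expect only about half the slow tail back at 1:4. Replace the nominal β2 fraction with p = sQ2/(sQ2 + Q3), where Q denotes injected amount and s is fitted.

Remove inactivation gradually with 0.05 mg/ml trypsin in zero calcium, running your voltage protocol between exposures. Divide steady current by its fully digested value to get f. Fit single-β patches to [1 − exp(−t/τ)]^n, checking for distinct time constants and n near four.

Using a = exp(−t/τ2) and b = exp(−t/τ3), random coassembly predicts f = [1 − pa − (1 − p)b]^4, and separate populations predict f = p(1 − a)^4 + (1 − p)(1 − b)^4. Give each model just one free s for the entire series, then compare residuals ratio by ratio.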